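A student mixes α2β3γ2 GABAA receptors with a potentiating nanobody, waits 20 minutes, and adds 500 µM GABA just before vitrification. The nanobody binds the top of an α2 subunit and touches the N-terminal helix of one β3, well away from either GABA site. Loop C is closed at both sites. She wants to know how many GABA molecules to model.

**Which site might be empty?**

The one whose loop C belongs to the contacted β3 might be. Arriving first, the potentiator may close that lid remotely and exclude even saturating GABA.

**Do two closed lids justify two ligands?**

No, because lids can close over nothing. She should compare equally resolved pockets at one contour, without imposed symmetry, and build only where density appears.

**How can she test this explanation?**

She should repeat the preparation with GABA first. Evidence for the mechanism is thin, but density returning at that site would support it.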